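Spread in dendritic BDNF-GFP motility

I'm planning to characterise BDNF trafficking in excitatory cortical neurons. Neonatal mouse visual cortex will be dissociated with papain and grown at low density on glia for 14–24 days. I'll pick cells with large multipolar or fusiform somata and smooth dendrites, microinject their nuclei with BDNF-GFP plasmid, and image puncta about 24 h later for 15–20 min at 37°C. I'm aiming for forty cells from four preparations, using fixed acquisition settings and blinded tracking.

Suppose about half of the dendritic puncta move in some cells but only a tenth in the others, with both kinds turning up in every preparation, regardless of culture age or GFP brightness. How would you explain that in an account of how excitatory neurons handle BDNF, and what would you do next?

Counting noise is too small to explain this split. With roughly 50 puncta per cell, sampling error is about 4–7 percentage points against a 40-point gap. Vesicles travelling at roughly 0.3–1 μm/s cross several micrometres in seconds, so 15–20 minutes is ample. Saturated transport should track GFP brightness, which the split does not.

Cell identity matters much more. Large multipolar or fusiform somata with smooth dendrites are typical of GABAergic interneurons, whereas excitatory neurons at this age are usually pyramidal and spiny. Interneurons make up roughly 20% of cortical neurons, or eight of forty random picks. If these criteria favour them even fivefold, that becomes about 22 of forty. A mixture of cell types would recur in every preparation, regardless of age or expression.

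The spread therefore cannot be presented as a property of excitatory neurons. It most likely reflects different cell types, either inhibitory versus excitatory or different interneuron subtypes, and motility alone cannot say which group is which. The next step is to image on gridded coverslips, fix, stain the same cells for GABA or GAD67 and CaMKIIα, and compare motility by identity. Further recordings should target spiny pyramidal cells or genetically labelled excitatory neurons. Only a split persisting among confirmed excitatory cells belongs in that account.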